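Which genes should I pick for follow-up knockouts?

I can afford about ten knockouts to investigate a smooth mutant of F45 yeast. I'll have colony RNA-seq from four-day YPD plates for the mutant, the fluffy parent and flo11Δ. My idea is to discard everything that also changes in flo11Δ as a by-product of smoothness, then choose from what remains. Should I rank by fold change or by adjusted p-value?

Fix the filter before ranking, because it could discard your best leads. In F45, flo11Δ changes expression far more than cis3Δ does, although both are smooth. A match to flo11Δ therefore doesn't make a gene a by-product of smoothness.

Sequence cis3Δ in the same batch and compare your mutant's largest well-replicated changes across strains. Set aside those of similar size and direction in all three smooth strains as possible effects of visible smoothness. Keep those shared only with flo11Δ, noting that FLO11 deletion reproduces them. Then pick your ten by effect size.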